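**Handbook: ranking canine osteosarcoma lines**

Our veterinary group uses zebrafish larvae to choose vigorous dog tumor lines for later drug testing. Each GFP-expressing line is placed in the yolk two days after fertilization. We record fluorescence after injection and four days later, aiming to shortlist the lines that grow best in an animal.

1. Try every line in the perivitelline space too, at the same temperature, because yolk alone can make a vigorous line look poor.
2. Photograph daily. Mouse melanoma can rise and then plunge at 5 to 6 days of age, possibly through immunity. Labs disagree, so check your canine lines.
3. Total area × mean intensity across deposits, and calibrate it so that it represents cell number.
4. Rank within each site by final/initial signal. Where curves peak, use peak/initial and final/peak instead, to distinguish expansion from persistence.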